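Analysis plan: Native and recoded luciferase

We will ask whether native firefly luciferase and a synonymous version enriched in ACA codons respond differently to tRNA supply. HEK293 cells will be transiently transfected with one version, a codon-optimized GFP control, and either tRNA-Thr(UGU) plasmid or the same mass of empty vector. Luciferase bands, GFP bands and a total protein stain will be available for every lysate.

The GFP control shares its cells with tRNA-Thr(UGU), which raises codon-optimized GFP in HEK293 transfections even though the reporter barely uses ACA. Dividing by it would understate an increase in either luciferase and could make a responsive version look indifferent.

We will therefore express every band per total lane protein, then divide by the corresponding empty-vector value. Because the stain does not track plasmid delivery, fold changes will be averaged over independent transfections. We will compare native and recoded luciferase on those averages and present GFP beside each as a separate outcome.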